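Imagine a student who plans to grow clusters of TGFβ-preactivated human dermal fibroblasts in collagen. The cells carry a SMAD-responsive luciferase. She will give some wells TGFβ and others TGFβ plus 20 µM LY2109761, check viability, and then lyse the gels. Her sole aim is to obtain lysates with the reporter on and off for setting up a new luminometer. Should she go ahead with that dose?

Yes, she should. These cells and this concentration may give you pause, because there is an experiment in which they mislead. When you measure collagen remodeling, 2 µM LY2109761 suppresses the response to TGFβ, but 20 µM drives remodeling on its own through MEK–ERK. Someone watching the matrix could wrongly decide that the cells had stopped needing the receptor. That person needs a dose series and wells with inhibitor alone.

Now look at what our student wants from her gels. She wants a lysate in which the SMAD reporter is off. At 20 µM, SMAD signaling stays silent and the cells stay viable. Whether the drug reaches ERK through an unrelated target or through its known receptors makes no difference to her, and she will draw no conclusion from what happens to the collagen.

So she runs the ordinary experiment. She matches DMSO between the wells, adds 20 µM inhibitor ahead of the TGFβ, and uses those lysates as her reporter-off samples.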